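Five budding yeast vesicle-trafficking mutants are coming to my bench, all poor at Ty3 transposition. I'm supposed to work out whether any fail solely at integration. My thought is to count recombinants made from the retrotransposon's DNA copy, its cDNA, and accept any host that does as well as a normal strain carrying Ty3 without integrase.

That reference lacks a protein Ty3 needs to make cDNA, so hosts with early defects could match it. I'll compare it with intact Ty3 and an integrase active-site mutant, counting recombinants per viable cell with one reporter and at least three independent isolates apiece. Both mutants must show background transposition, and the catalytic mutant must retain normal integrase levels. Every candidate gets blotted for integrase and the structural protein Gag, since passing doesn't establish normal expression. If the catalytic mutant reproducibly exceeds the integrase-free element, I'll judge my hosts against it.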